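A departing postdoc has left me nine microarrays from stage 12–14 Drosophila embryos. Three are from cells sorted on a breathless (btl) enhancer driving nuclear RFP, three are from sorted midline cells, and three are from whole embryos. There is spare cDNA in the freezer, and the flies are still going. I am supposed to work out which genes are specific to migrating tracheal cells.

Subtracting midline from RFP is tempting, but I would still be holding amnioserosa, lateral ectoderm and endoderm, because btl labels those too and the sorter took whatever was red. I should expect trachealess merely to double. I will scan whole embryos at high gain across these stages, then use the spare cDNA to measure each red tissue's markers against whole embryo. If they match trachealess, specificity requires a new, validated label. Meanwhile I will call these cells reporter-positive and stain each candidate before calling it tracheal.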